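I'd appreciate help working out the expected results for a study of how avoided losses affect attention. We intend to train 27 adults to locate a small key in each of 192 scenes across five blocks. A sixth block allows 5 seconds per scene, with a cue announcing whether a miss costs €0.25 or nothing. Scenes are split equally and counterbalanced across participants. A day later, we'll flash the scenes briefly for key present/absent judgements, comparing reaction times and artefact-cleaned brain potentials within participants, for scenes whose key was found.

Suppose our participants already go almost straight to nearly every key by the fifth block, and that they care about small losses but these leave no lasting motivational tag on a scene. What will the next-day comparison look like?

The obvious expectation is that the two sets of scenes will look alike the next day. Both have well-learned key locations, and on your assumption neither retains any motivational significance, so memory should guide attention equally well in each.

What could undo this is a difference in learning. Because participants care about the €0.25, they may try harder on loss-cued trials in block six. If that effort strengthened their memory for those locations, you could see faster responses and altered brain potentials a day later without any motivational tag. Analysing only scenes whose key was found could also bias the comparison if the incentive changed which keys were found.

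Both routes need room for improvement, and there is very little here. Participants already go almost straight to nearly every key before the cues are introduced, and one more brief encounter adds little to five previous ones. Five seconds is ample, so nearly all scenes in both sets will qualify for analysis. Counterbalancing takes care of differences in scene difficulty.

The simple expectation therefore holds. You may see slightly quicker searches on loss-cued trials during block six itself, but next-day reaction times and accuracy should be essentially the same across conditions. Keys should evoke the usual visual responses and a contralateral N2pc in both sets, with no reliable difference in P1 or N2pc amplitude.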